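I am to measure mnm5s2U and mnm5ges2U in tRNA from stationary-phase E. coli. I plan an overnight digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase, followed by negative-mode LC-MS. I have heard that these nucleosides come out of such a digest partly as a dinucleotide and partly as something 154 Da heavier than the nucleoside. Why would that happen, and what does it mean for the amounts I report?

The dinucleotide is the simpler part. It resists digestion, so I should expect a few percent to remain even after extensive treatment. The +154 product is unidentified and its share is unknown. It likely forms during digestion, as the dinucleotide is cleaved. Nonspecific nuclease activity could explain it, but so could reaction with a reagent.

Whatever the cause, my calibration counts only free nucleoside, and a tiny dinucleotide peak would not prove full recovery. I need all three forms on my ion list. For free nucleoside, +154 product and dinucleotide, that means m/z 302.082, 456.1 and 608.107 for mnm5s2U, and 438.207, 592.2 and 744.232 for mnm5ges2U.

I will search the whole chromatogram of one full-scan digest, starting with ±0.2 for the +154 ions. Candidates must show the right isotope pattern and modified-base fragments and be absent from an enzyme-only blank.

A fixed correction cannot cover an unknown share, so I will apply none. I will report both free nucleosides as lower bounds until I have shown that the other forms are negligible or accounted for.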